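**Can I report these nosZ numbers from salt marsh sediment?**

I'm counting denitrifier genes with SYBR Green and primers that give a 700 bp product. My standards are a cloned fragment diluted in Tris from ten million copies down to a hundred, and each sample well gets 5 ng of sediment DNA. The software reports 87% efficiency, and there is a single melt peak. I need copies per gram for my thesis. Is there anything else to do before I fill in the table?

**Best answer**

Most people would dilute an extract to look for inhibitors, then trust the curve. An inhibition test is worth doing, but your clean standards may be the poor performers. They contain a tiny fraction of the DNA in your sample wells, and long products can amplify badly under those conditions. Lagging standards make samples look richer than they are, potentially by several times. Your 87% describes the spacing between dilutions and can conceal slow growth within each well.

Start with the run you have. Export the fluorescence with baseline subtraction off, ROX-normalized if applicable. Let LinRegPCR find each well's baseline and fit log10 fluorescence versus cycle across four to six exponential cycles. Calculate efficiency as 100 × (10^slope − 1), and compare standards with sediment. Also move the threshold over a tenfold range and see whether your copy numbers wander.

Then even out the wells:

1. Get some non-target DNA that your primers cannot bind. Salmon sperm DNA works, and pUC19 is easy to check by sequence.
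2. Put it into the whole master mix at 0.05 ng/µL, including the portion for blanks. For 20 µL, use 10 µL of 2x mix, your usual primers, 1 µL of 1 ng/µL carrier, template and water. Spiking only the standard diluent leaves weak extracts mismatched, and you shouldn't assume BSA does the same job.
3. Try 0, 0.025, 0.05 and 0.1 ng/µL with top and bottom standards and a few extracts. Take the smallest amount giving matching efficiencies between 70% and 110%. Going higher may distort baselines.
4. Rerun with linearized plasmid, and repeat the threshold check.
5. Make sure blanks remain negative and the melt peak stays put. Include known genomic DNA at two widely separated concentrations if you can.

This rests on one lab's work and doesn't help every mix, so don't skip the dose trial.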